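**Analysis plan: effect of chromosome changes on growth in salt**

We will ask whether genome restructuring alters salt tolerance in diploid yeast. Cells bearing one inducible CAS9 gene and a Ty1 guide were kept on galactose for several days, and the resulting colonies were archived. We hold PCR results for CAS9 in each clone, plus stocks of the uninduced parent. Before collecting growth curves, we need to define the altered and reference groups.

The reference group will consist of uninduced parental clones, cured of the guide plasmid and verified by sequencing. CAS9-negative survivors will stay in the treated group.

Those survivors look like convenient unedited controls, but using them would put altered genomes on both sides of the comparison and could hide an effect. Most survivors of prolonged induction lack CAS9, probably because cutting drives the recombination or chromosome loss that removes it. They typically bear some three alterations besides any aneuploidy. That figure is provisional and may vary by strain, so each clone will be classified from its own sequence after plasmid removal.

For each clone, we will divide growth rate in salt by growth rate without salt and compare this ratio with the reference. The event that removed CAS9 will be scored separately, since it was selected and may give many clones a shared phenotype.

Induction time will not serve as a measure of damage. A pulse of two to four hours yields similar numbers of alterations with far less killing, and we will use it for any additional clones.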